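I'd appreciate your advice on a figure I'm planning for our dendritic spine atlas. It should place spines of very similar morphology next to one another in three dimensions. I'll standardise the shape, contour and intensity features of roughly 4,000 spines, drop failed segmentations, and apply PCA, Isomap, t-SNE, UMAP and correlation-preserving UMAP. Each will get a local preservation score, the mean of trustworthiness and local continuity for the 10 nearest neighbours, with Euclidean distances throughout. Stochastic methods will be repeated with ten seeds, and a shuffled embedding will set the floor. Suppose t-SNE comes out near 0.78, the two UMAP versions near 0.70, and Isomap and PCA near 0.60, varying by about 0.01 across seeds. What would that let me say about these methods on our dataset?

Neighbourhood scores were developed for numerical data in which distance in the original space is a meaningful measure of similarity. They rely on comparable feature scales and on enough points for neighbours to be local. Standardised measurements of 4,000 spines, with failed segmentations removed, meet those needs reasonably well. The scores require no discrete classes, so a continuum of spine shapes is acceptable. Correlated contour features or intensity measurements could give some properties extra weight, but every method is judged against the same distances. This defines what similar morphology means for the atlas without making the comparison unfair.

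The choice of 10 neighbours could favour t-SNE, which concentrates on preserving close neighbours, and the ranking might change at neighbourhoods of hundreds. However, 10 spines represent 0.25% of this collection, which matches the aim of placing very similar spines together. To undermine the choice, a modest change, say to 5 or 20 neighbours, would have to erase a lead of 0.08. That is unlikely, because these scores usually change gradually and the neighbourhoods overlap. The lead is also about eight times the variation between seeds.

The result would support saying that, on these features and with the settings tested, t-SNE best preserves local neighbourhoods in three dimensions, followed by the two UMAP versions and then Isomap and PCA, with no clear ordering within either pair. The scores should be reported beside the shuffled floor, since chance performance is above zero and 0.78 does not mean that 78% of neighbours were retained. The appropriate choice for this figure is t-SNE, with a caption explaining that nearby spines tend to have similar measured features, while gaps, apparent cluster sizes and long distances should not be read quantitatively.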